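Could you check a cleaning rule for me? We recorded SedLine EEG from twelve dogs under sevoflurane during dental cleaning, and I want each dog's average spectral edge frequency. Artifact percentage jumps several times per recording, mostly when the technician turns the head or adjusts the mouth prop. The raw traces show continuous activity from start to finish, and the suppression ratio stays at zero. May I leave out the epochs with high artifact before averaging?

Dropping flagged epochs is standard, and its weakness appears during burst suppression, when SedLine can mistake flat EEG for artifact and exclusion removes the deepest periods. Your traces remain continuous, with zero suppression, so that problem is absent. The timing of the flags fits head handling.

Go ahead with your rule. Choose one cutoff for all twelve dogs, remove epochs above it, and glance over the remainder for missed disturbances. Then average spectral edge frequency within each dog and report how much recording time each one lost.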